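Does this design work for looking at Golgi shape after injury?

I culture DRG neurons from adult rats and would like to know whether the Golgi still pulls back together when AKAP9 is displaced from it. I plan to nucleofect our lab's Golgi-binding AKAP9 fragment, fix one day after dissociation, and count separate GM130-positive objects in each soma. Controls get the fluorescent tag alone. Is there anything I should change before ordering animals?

Best answer: You can keep that design. The fragment causes trouble when people follow neurons for days to see which ones sprout an axon. Prolonged expression lowers viability, so sick cells inflate the failure rate and the survivors may be those expressing the least. For such recordings you would use a fluorescently marked CRISPR knockout.

You are fixing after one day, which is when the fragment works well for staining. Switching would gain you nothing, since knockout depends on protein turnover and may leave plenty of AKAP9 at that stage.

Use 0.5–1 µg per plasmid, staying within 2 µg altogether, and give fresh medium two hours later. Fix both conditions at the same interval after dissociation, because recompaction takes roughly a day and timing alone could shift your counts. Confirm on a spare coverslip that endogenous AKAP9 has left the Golgi. Then count objects in coded stacks with one threshold rule, note cell health as you normally would, and treat each rat as a replicate.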